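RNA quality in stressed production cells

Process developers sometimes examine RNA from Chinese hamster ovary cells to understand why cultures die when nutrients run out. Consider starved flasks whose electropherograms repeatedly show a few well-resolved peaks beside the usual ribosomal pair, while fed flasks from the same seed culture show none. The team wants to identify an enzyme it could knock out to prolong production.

Screen those flasks for Mycoplasma by PCR before selecting any target. Lethal stress in clean mammalian cells often spreads rRNA fragments into a smear, and infection can substitute a deceptively orderly pattern. A contaminated seed culture would reproduce that pattern faithfully, even with normal fed controls. If the screen is positive, starve verified clean cells and see whether the peaks become diffuse. This check matters because the evidence comes from drug-treated human cells and may not extend to hamster cells. Only peaks found without infection justify studying specific cleavage, such as that in apoptosis.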